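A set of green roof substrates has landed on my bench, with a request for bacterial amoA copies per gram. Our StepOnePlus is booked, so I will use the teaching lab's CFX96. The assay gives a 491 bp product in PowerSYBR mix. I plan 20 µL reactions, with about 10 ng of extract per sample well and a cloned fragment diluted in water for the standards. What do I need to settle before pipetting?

In long-amplicon PowerSYBR reactions, wells with very little total DNA amplify less efficiently than DNA-rich wells. My standards will contain almost none, while my extracts supply plenty. The difference compounds over cycles and inflates the samples' copy estimates. A respectable slope won't reassure me, since it can hide a gap of about 25 percentage points in per-well efficiency.

This is established on the StepOnePlus. Evidence that the remedy carries over to another instrument is limited, but it is cheap, so I will assume I need it here.

First, I will check that my primers do not match pUC19, which will be my non-target carrier DNA.

Second, I will add it to the whole master mix at 0.05 ng/µL final. That is 1 ng per reaction, so a batch for 100 reactions takes 10 µL of a 10 ng/µL stock in place of 10 µL of water. I must not exceed 0.1 ng/µL, because higher doses give artifactual efficiencies above 100%.

Third, I will dispense that one mix to standards, samples and blanks. Carrier lifts the DNA-poor wells and barely changes the rich ones, so it largely closes the gap and reduces the overestimate.

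Fourth, I will deal with the standard itself. Even with carrier, DNA-rich samples can read about threefold high against a circular plasmid. Linearizing is the first thing to try, though its effect on that remainder is untested. I will cut mine once, outside the amplicon.

Finally, I will export fluorescence without baseline subtraction, fit each curve in LinRegPCR, and compare standards with extracts. I expect similar efficiencies. If a gap persists, I will rerun with standards matched to the extracts in total DNA. Otherwise, I will calculate copies per gram from this first plate, with 1 ng of pUC19 in every well.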